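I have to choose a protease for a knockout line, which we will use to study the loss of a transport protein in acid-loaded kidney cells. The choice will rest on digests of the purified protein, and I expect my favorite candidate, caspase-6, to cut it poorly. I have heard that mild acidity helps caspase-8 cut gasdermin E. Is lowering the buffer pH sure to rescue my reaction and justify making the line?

I cannot count on it. The marked improvement at pH 6.5 is established for caspase-8 with gasdermin E, and my pair may not prefer acid. Still, my cells acidify, so this is the first thing to try. A neutral digest alone could make me abandon the right target.

I will run matched time courses at pH 6.5 and 7.4, with and without enzyme, and compare the fractions cleaved on one gel. Even good cutting would leave cellular dependence for the knockout to test. The order for the line will wait until I have that comparison.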